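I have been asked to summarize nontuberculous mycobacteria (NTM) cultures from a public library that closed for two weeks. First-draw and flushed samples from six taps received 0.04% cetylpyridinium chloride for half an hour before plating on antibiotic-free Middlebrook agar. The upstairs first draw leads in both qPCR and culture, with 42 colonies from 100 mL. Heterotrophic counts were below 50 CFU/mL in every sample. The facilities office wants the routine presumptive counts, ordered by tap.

A hasty write-up could wrongly dismiss the upstairs count just because the water had been sitting. I should check whether the reason for distrusting such plates applies here.

The trouble comes when stagnation builds a large population of other bacteria. Cetylpyridinium chloride removes only part of it, and without antibiotics the survivors can supply over nine tenths of the colonies. A strong qPCR signal would not settle that, since mycobacteria and their competitors can increase together. With heterotrophic counts in the thousands per milliliter, I would need to scale each count by its identified NTM fraction before ranking anything.

But these samples are all under 50 CFU/mL, first draws included. There is no validated cutoff, yet that is comfortably low. The closure left no heavy background to overwhelm the treatment, and in treated water this clean, adjustment usually changes little.

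I will do the ordinary calculation of colonies divided by liters filtered. Upstairs, 42 ÷ 0.1 gives 420 presumptive CFU/L. That tap goes first in the table, and the others follow by their counts.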